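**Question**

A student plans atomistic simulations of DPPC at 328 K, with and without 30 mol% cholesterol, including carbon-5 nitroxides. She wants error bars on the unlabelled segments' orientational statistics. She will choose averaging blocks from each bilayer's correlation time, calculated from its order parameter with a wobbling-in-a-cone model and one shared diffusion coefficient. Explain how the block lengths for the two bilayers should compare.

**Model answer**

Her method obtains a time from an amplitude. Relaxation depends on both the size of the accessible region and the rate of travel within it, so assuming a common rate forces the more confined system to appear faster. If the real rate falls, the number of independent observations is overestimated.

Cholesterol narrows the cone, so she would calculate a time roughly 40% shorter and shorten her blocks accordingly. They could remain correlated, making the error bars too small. Scaling by the nitroxide would push her the other way, and exaggerate the host's slowdown.

In simulated fluid DPPC, strong ordering of carbon 5 by cholesterol can come with an almost unchanged effective correlation time, even though the label slows about twofold. Why host and label differ is unknown. Since other laboratories obtain mixed results, similar block lengths are a starting expectation that she must verify.

She should construct a unit axis from the cross product of the two C–H bonds at sn-2 carbon 5, calculate its second-rank correlation function, and confirm a plateau. Fitting two exponentials above that plateau gives order and effective time separately in each bilayer. She should then choose blocks much longer than the slower fitted decay, and lengthen them until the estimated error stops growing.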